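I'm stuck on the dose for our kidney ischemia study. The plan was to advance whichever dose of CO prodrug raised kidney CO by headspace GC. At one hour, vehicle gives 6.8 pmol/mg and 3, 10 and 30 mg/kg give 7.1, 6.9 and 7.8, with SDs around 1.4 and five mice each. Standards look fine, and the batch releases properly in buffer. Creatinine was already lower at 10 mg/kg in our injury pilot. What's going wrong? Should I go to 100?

I wouldn't go to 100. Most likely the selection rule is the problem, and 10 mg/kg remains your best working dose. Headspace GC measures total CO, including a large endogenous pool, so an effective prodrug dose may not measurably raise it. Chasing a rise can push you past a dose that works.

Compare 3, 10 and 30 mg/kg using 24 hour creatinine and blinded histology, and include matched spent prodrug, since your pilot doesn't yet show that CO caused the protection. Decide beforehand what improvement matters, and advance the lowest tolerated dose that clearly beats its spent control by that much. Use carboxyhemoglobin as a safety check, since it predicts efficacy poorly.

These are the possible reasons for the flat readings, likeliest first:

- The rise is too small to resolve. With five mice and an SD of 1.4, you can reliably detect only about 2.5 to 2.8 pmol/mg, or 40% above baseline, so the 7.8 is uninformative. Mice needed per group are roughly 16 × (SD/difference)², or 32 for 1 pmol/mg. Residual blood adds noise because hemoglobin carries so much CO, so flush every kidney identically with cold buffer.

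- You missed the peak. CO from a fast-releasing prodrug can peak within minutes, then move onto hemoglobin and be exhaled. Sample earlier, guided by the release half-life at 37 °C.

- CO is lost during processing, which gas standards wouldn't reveal. Snap freeze promptly, homogenize cold, seal immediately and check recovery from homogenate spiked with CO-saturated buffer.

- The prodrug behaves differently in the mouse. Poor absorption, precipitation or protein binding can limit delivery despite good release in buffer. Check release in plasma, measure parent and spent compound after dosing, and reformulate or give it intravenously if exposure is low.

Kidney CO might still be informative with your compound, but select on it only if it tracks protection. If you need delivery data, run vehicle and 30 mg/kg, for the better signal, at 5, 15, 30 and 60 minutes. Four or five mice per point will show only a large rise. Measure blood carboxyhemoglobin alongside, ideally by GC because oximeters are imprecise at low levels. Include a few mice given 250 ppm inhaled CO for an hour as a positive control.

If their kidneys read flat, check the assay. If the prodrug raises both blood and kidney CO early, it was timing. A rise in blood alone fits either a small renal addition or systemic protection. If neither rises and no dose beats spent prodrug, work on delivery before trying 100 with a tolerability check.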